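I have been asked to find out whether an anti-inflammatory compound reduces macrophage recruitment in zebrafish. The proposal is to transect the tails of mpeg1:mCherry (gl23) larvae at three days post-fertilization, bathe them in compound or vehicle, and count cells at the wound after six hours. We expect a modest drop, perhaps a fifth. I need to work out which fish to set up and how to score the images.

A quick tally of red cells would give me too many macrophages, because this reporter labels some neutrophils too. Worse, a compound that only kept neutrophils away would lower the red tally, and I would credit it with an effect on the wrong cell type. With a green neutrophil reporter present, I should expect around one labeled cell in seven at this wound to have both colors. That is too many to ignore when I am looking for a drop of a fifth.

Those cells belong with the neutrophils. They move like neutrophils, and blocking the chemokine receptors that recruit neutrophils reduces their numbers while sparing macrophages. So the essential change is a second reporter, even though nobody has asked me about neutrophils.

First, I will cross gl23 to mpx:GFP (i114) and select larvae carrying both, saving some single-transgenic siblings to set thresholds and check bleed-through.

Second, six hours after cutting, I will take red and green stacks through the entire tail. My counting region will always run from the end of the caudal vascular loop to the wound edge.

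Third, I will sort cells into red-only (R), green-only (G) and double-positive (D). I must do this in individual slices, since a projection can merge a red cell with a green one beneath it. A cell qualifies as D only when both colors evenly fill one outline. Overlapping cells get counted separately, and a red cell with nothing more than green inclusions stays in R.

Fourth, I will record D/(R + G + D) for both vehicle and compound, since treatment could shift that fraction. D/R will tell me the relative overcount that red alone would have produced.

For each larva I will report R as macrophages and G + D as neutrophils, and I will judge the compound's effect on macrophages from R.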